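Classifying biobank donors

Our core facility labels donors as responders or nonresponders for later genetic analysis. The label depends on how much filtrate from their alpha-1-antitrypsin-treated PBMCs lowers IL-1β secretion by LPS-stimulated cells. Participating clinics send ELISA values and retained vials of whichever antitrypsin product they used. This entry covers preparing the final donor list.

1. Identify each product, because suppression tracks free Cys232 thiol. Zemaira, purified with reduction, is thiol-rich. Thiol-poor Prolastin could make everyone appear unresponsive.
2. Measure each lot's thiols fluorimetrically after buffer exchange, dividing blank-corrected molarity by protein molarity (4 mg/ml is about 77 µM). Equal doses do not ensure equal thiols.
3. Pilot lots against a known active one within donors, since evidence is thin and no cutoff exists. Disregard ATP-based rankings, which run oppositely.
4. Retest donors who received inactive lots before labeling them, or the genetic analysis will inherit product differences.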